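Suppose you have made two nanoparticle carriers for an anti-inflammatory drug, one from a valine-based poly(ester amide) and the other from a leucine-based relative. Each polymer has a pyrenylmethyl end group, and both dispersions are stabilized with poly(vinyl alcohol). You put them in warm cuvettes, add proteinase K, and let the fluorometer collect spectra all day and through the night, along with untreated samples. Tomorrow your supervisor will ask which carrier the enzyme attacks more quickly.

Begin by exciting at 339 nanometres and dividing the emission at 387 by that at 376. That is band three over band one. You have learned that it drops when pyrene escapes an oily core. But look at the intact particles, and you should find about 0.61, which is already like water. Perhaps the backbone is polar, or perhaps the labels sit at the surface. Cutting the chains sends the number up, by about a tenth of its value.

Now subtract the starting ratio from every point, and make sure your untreated samples stay flat. Find when each curve reaches its top. The earlier top belongs to the faster carrier.

Why not just compare tomorrow's readings? The curve can come partway down again, so you might meet 0.65 once early and once late. That descent does not mean the particles have recovered. Nor does the top mean they are gone, since roughly a third of the light scattering signal may remain.

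Few polymers have been examined, so check your own direction of change with a portion hydrolysed overnight in dilute base.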